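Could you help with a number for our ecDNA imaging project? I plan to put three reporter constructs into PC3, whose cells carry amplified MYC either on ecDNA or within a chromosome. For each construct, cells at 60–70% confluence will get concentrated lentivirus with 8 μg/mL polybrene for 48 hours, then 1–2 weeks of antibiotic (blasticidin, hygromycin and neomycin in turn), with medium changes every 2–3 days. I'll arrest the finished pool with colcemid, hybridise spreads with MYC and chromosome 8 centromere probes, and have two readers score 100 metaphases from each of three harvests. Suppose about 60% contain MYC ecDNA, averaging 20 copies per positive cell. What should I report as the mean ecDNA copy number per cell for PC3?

Let's put the arithmetic up first. If 60% of cells carry ecDNA at 20 copies each, and the rest count as zero, we get 0.6 × 20 = 12 copies per cell. Now we ask which cells that describes.

We start with a mixture of ecDNA cells and cells with chromosomal amplification. Before counting, we pass it through three rounds of concentrated virus, polybrene and antibiotic, lasting roughly four to seven weeks. Only cells that take up each vector, tolerate it, express resistance and regrow reach our slides. The two types are distinct subpopulations, so we can't assume they pass equally well. And because ecDNA lacks centromeres and segregates unevenly, there is also plenty of copy number variation among positive cells for selection to act on.

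How much bias would matter? As a rough illustration, suppose ecDNA cells come through each round 70% as well as the others. Three rounds cut their odds to about a third, so a population starting near 81% positive ends at our 60%. Its original mean would have been about 16, even with no change in copies per positive cell. A modest bias is therefore enough. Depletion seems the likelier direction, since stress and DNA damage can promote ecDNA loss through micronuclei, but we can't recover its size from the final pool. Our two readers and three harvests could agree perfectly, because all of them sample the same survivors.

So we report about 12 MYC ecDNA copies per metaphase in the triply transduced, antibiotic-selected PC3 pool, with 60% positive and 20 per positive cell. We shouldn't report that as the value for PC3. For that number, we score untransduced cells from the starting stock, plus a culture passaged alongside to separate ordinary drift from the effect of making the reporter line.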